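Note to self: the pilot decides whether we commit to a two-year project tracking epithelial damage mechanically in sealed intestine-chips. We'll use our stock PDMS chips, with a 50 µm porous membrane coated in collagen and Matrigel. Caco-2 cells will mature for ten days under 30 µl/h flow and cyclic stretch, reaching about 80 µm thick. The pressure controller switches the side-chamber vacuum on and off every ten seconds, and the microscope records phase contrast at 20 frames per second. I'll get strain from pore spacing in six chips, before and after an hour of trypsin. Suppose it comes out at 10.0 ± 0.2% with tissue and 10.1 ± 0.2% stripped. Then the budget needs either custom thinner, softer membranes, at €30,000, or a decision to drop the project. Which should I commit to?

The proposed result would show that the tissue barely changes how far the membrane stretches, which is expected. With typical moduli of 1.5 MPa for PDMS and 1 to 10 kPa for relaxed epithelium, the tissue supplies roughly 0.1 to 1% of the combined stiffness. That would shift a 10% strain by at most about 0.1 percentage points. Incomplete stripping is therefore not needed to explain the null, and residual coating is too thin to matter much.

A softer membrane seems the natural remedy, but that logic comes from freely loaded films. Here the vacuum also has to bend the PDMS side walls. If they largely set the displacement, a membrane costing €30,000 could stretch almost identically with and without cells.

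Dropping the project also assumes too much. A single strain value describes an elastic material adequately, but living epithelium is viscoelastic, resisting rapid deformation more strongly and then relaxing. Strain read late in a ten-second hold may capture the tissue at its least visible. Any larger contribution would appear just after switching, as a slower rise or delayed recoil towards the same final value. The recordings already sample those transitions every 50 ms, and averaging many cycles should sharpen the comparison. The effect could still be too small, or masked by slow pneumatics, but the plateau values cannot settle that.

Neither budget option should be chosen on those numbers. The commitment should be to keep the stock chips and compare the full stretching and recoil curves within each chip, before and after trypsin. Chamber pressure should be logged so that pneumatic drift is not mistaken for tissue mechanics, and a cell-free coated chip should receive the same treatment. A reproducible, tissue-dependent lag large enough to resolve partial damage would justify continuing, and its absence would justify stopping. Confidence is high that the purchase is premature, but whether the transient will be usable remains open.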